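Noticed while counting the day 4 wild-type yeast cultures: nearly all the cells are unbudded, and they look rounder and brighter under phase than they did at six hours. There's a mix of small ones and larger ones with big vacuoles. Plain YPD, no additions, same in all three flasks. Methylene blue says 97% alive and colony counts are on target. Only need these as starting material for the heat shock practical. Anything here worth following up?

No, that's just how healthy yeast look after four days in YPD. As nutrients run out, they stop budding, store carbohydrate and thicken their walls, becoming rounder and brighter under phase. The small cells are mostly daughters, and the larger, vacuolated ones are mostly older mothers.

For the practical, bear in mind that these cells are much more heat tolerant than growing ones. If students need to see clear killing or induced thermotolerance, dilute into fresh YPD the evening before, then dilute again to an OD600 of about 0.1 and allow four to five hours at 30°C. Keep some of the old culture as a ready-made heat-resistant comparison.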